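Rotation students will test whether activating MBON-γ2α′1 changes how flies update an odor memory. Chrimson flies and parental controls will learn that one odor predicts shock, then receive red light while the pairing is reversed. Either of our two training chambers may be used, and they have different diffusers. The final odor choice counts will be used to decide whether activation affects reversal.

1. Collect enough flies for three light doses, from low to our highest. Activation effects on reversal sometimes show at a low dose and not the highest, and sometimes only at the highest. Any single choice can miss them, so this step matters most.

2. Run parental controls at each dose. This separates activation from whatever that light does by itself.

3. Measure irradiance at the fly position in each chamber, and note pulse pattern and duration. Equal percentages do not give equal doses through different diffusers.

4. Check walking. Strong activation sometimes impairs it, which invalidates choice counts.

5. Test the genotype-by-dose interaction before saying that doses differ. Noise around a steady effect can leave just one dose significant.

6. Repeat a lone positive with fresh flies, because it could be chance.

7. If all doses are null, verify that Chrimson works. A nonfunctional opsin would give the same result.

8. Present all three doses, so that others can see what the conclusion covers. Do not log the driver as negative until the series is complete.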